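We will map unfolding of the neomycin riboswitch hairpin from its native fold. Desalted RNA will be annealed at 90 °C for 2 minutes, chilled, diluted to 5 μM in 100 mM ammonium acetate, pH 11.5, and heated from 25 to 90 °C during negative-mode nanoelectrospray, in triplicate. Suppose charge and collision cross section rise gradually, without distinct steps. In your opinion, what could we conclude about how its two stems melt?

The experiment needs the RNA to be natively folded at 25 °C, and pH 11.5 prevents that. Guanine N1 and uracil N3 have pKa values of roughly 9.2 to 9.5, so in unpaired RNA about 99% of these sites would be deprotonated. These are the protons that G–C, A–U and G–U pairs use for hydrogen bonding. Pairing raises the effective pKa somewhat, but two short stems cannot be expected to withstand a gap of two pH units. The hairpin would be largely unfolded on dilution, regardless of how it was annealed.

Heating adds a second difficulty. Alkali activates the 2′-hydroxyl to attack the backbone, so the RNA would increasingly be cleaved as the temperature rose. Ammonia loss and the temperature dependence of the buffer would lower the pH during the run, but that would only make the conditions vary along the ramp, without providing a native starting point. Triplicates would reproduce all of these effects.

A gradual rise in charge and cross section could then come from an already denatured strand losing residual stacking, together with temperature-dependent changes in the spray. The absence of steps would not show that the stems melt noncooperatively or at overlapping temperatures, since there may be no stems left to melt.

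The ramp should be repeated in 100 mM ammonium acetate near pH 7, which is about its unadjusted value. If 11.5 is a typing error, the protocol needs correcting. Neomycin binding at 25 °C would support a native starting fold, and the intact mass should be followed throughout. Variants that weaken each stem separately would then help assign any transitions.

As written, the experiment supports no conclusion about how the two stems melt, because it would follow the heating and degradation of alkali-denatured RNA.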